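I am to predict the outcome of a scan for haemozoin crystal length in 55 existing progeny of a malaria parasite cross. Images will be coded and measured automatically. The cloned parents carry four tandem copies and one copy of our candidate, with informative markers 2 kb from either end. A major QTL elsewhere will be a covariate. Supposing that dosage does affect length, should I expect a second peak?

Observer bias is the obvious objection, but coded images and automatic measurement remove it.

What makes me hesitate is that I would be reading a quantity off a label of origin. Those close markers make recombination between marker and gene unlikely. Yet an array can drop or add units internally and keep both flanks, so no amount of closeness guarantees its size. Nor does cloning the parent fix the count in its descendants.

My "four-copy" class could therefore contain plenty of ones and twos. That can happen in a parasite cross, though I don't know whether this array is prone to it. If the class averages two and a half copies against one, I keep half the expected contrast, assuming a linear effect. My 55 progeny would then have roughly the power of 14 with faithful inheritance. I could well see no peak, and we might abandon the right gene.

I'll say that a peak is uncertain, and that its absence would mean only that no haplotype effect was detected. To answer the dosage question, I need a copy count from every culture we image. I'll request sequencing and divide mean deduplicated depth in the repeat by depth in the single-copy flanks. After checking which counts occur with each major-QTL allele, I'll regress crystal length on copies within each background and report the two slopes with their confidence intervals.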